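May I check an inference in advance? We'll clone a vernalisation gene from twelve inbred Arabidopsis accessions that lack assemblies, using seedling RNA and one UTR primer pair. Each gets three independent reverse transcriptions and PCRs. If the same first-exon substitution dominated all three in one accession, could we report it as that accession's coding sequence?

Polymerase error is the usual fear, but it would hardly put the same change atop three independent reactions.

Those reactions do share one way of recognising their targets, however, and uneven recovery repeats faithfully. An early microRNA counting panel can miss the most abundant microRNA in induced neurons, for reasons unknown, thereby promoting all the others. Your primer might similarly promote a minor transcript while hiding an unsubstituted one. You could say only that the variant is expressed.

Inbred plants can carry duplicated first exons whose different 5′ UTRs amplify so unequally that the majority depends on the primer. Give every accession two non-overlapping forward primers from the start, in separate reactions, and sequence about twelve clones from each. Report a single sequence when both support it and no alternative recurs, apart from splice variants. Otherwise, sequence the locus, upstream region included, and report each confirmed form with its genomic copy.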